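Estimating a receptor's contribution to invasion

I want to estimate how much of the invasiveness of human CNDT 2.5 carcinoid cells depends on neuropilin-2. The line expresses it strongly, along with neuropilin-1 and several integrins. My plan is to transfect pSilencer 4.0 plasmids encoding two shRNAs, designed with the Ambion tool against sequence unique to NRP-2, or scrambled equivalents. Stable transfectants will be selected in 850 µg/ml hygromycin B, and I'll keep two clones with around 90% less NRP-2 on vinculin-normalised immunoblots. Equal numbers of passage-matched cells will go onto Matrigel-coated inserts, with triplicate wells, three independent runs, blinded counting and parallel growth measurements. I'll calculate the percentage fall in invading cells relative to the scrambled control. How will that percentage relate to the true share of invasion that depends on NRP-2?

The percentage should be a reasonable estimate of the share of invasion that depends on NRP-2 in this assay, perhaps slightly low because about a tenth of the protein remains.

Since these cells also express neuropilin-1, it is natural to ask whether the hairpins could silence it too and inflate the effect. That would generally require a close match over most of the roughly 19 to 21 targeting bases. The two genes have diverged considerably at the nucleotide level, and you are targeting sequence unique to NRP-2, so their kinship gives little reason to expect cross-silencing. Agreement between two different hairpins would further support an on-target effect.

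The scrambled cells share the vector and hygromycin selection, passage matching limits drift, and the growth measurements will show whether fewer invading cells could simply reflect fewer cells overall.

Calculate 100 × (1 − knockdown count/scrambled count) for each clone in each run, and report the mean and spread with the three runs as your replicates. If invasion scales roughly with receptor level, a 54% fall at 90% knockdown would correspond to about 60% dependence. The response need not be linear, so report the measured fall without correcting it. Provided the clones agree and growth is similar over the assay period, you can state that approximately that share of Matrigel invasion by CNDT 2.5 cells requires NRP-2, including any part it performs together with integrins.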